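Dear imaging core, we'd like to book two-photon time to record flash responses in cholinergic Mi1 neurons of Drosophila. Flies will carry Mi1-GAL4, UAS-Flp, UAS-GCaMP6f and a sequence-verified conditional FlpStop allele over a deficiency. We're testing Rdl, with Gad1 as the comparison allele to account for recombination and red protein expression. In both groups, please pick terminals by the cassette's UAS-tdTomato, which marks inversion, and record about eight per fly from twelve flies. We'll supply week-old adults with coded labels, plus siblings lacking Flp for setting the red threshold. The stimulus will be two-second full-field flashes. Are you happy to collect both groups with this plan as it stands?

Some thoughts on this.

The imaging looks workable. GCaMP6f can follow two-second flashes, coded labels protect against observer bias, and twelve flies per group is reasonable with the fly as the unit of analysis. A week should allow substantial recombination and turnover of existing Rdl. Gad1 also seems a sensible neutral target, since cholinergic Mi1 should not need it.

That last point makes me hesitate over how terminals get into the dataset. The tdTomato reporter sits inside the targeted gene, so the two groups express it from different chromosomal locations. Rdl is active in Mi1, whereas Gad1 should be silent and may lie in repressed chromatin. UAS reporters are sensitive to their surroundings, so a correctly inverted Gad1 cassette could be dim, patchy or dark despite ample GAL4. Flp access might differ as well. Sequence verification cannot address either possibility, and siblings lacking Flp establish only the background, without showing how many inverted cells exceed it.

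Picking by red signal could then yield a broad sample of Rdl terminals but few Gad1 terminals, or only those with the strongest GAL4 drive. Those would also tend to contain more GCaMP, which can change response amplitude and kinetics. The comparison would match neither selection nor red protein load. I think this is a substantial risk, although I cannot be sure how strongly this insertion is silenced.

I would not book both groups as planned yet. First, I would image a few flies of each genotype at identical settings, identify Mi1 terminals by GCaMP alone, and compare the red fraction and brightness. If both are similar, the full experiment can proceed unchanged. If Gad1 is faint or sparse, as I suspect, I would replace it with the same Rdl cassette over a wild-type chromosome, which keeps inversion and reporter expression at the same locus while leaving one functional copy.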